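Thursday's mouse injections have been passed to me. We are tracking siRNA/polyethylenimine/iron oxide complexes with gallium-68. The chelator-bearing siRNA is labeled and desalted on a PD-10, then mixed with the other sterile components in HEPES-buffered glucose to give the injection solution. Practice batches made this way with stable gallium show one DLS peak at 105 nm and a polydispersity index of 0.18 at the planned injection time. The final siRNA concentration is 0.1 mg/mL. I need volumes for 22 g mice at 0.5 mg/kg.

Seeing a PD-10 in a protocol for charge-assembled particles makes me check the order of operations. When finished complexes are eluted in PBS, they can form micron-scale aggregates and become much more dilute. That is when I would put the pool through 0.22 µm PVDF and calculate the dose from the filtrate.

Here only the free siRNA goes down the column. The particles form afterward, in the solution we inject, so they never meet the resin or undergo an exchange into PBS. The DLS readings also describe the finished preparation at the time of use. I have no reason to add a step for removing aggregates, and I can use the final concentration as given.

1. I'll label and desalt the siRNA as written, then confirm its radiochemical purity by TLC.
2. I'll quantify the recovered siRNA by absorbance so that the right amount goes into the mixture.
3. I'll assemble the complexes aseptically at 0.1 mg/mL siRNA, keeping the ratios, mixing order and waiting time used in the practice batches.
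4. I'll count a known volume and note the time, giving me activity per milliliter.
5. I'll weigh each mouse and multiply its mass by the dose, then divide by the concentration. For 22 g, that is 0.022 kg × 0.5 mg/kg ÷ 0.1 mg/mL = 0.11 mL.
6. I'll confirm that 110 µL is within our approved limit and will hold enough activity at scan time. Gallium-68 has a half-life of about 68 minutes, so the last mouse is the one to check.
7. I'll measure each syringe full and again after injection, correcting both readings to the same time to get the injected activity.

The existing protocol stands, and I'll enter 110 µL on the worksheet, to be adjusted for each animal's weight.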